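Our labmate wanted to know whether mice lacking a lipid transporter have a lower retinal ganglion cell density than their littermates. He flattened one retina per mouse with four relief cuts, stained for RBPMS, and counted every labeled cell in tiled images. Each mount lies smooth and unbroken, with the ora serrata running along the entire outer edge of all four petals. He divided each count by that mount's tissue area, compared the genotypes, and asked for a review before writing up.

Ganglion cells are packed more tightly in the central and middle retina than at its edge, so an average depends on which parts reach the slide. When dissection removes different amounts of the sparse rim, the more heavily trimmed mounts show higher densities and lower totals. One then has to align the retinas on the optic disc and compare only the territory preserved in all of them.

Here, however, every petal ends at the ora serrata, the retina's natural boundary, and nothing inside is torn or folded. Each outline already encloses the same anatomical region, the entire retina. His calculation is right, and cropping would only throw away peripheral tissue where the gene might matter.

He can finish in the ordinary way.

1. Confirm that all images use the same spatial calibration, and check the cell detection against a few hand-counted fields with genotype concealed.
2. Measure each tissue area without the gaps opened by the relief cuts, because bare glass would dilute the density.
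3. Calculate density as all labeled cells divided by tissue area in square millimeters, as he has done.
4. Keep one value per mouse, since tiles from the same retina are not independent animals.
5. Plot those values by genotype and report the difference with a confidence interval, allowing for litter if the mice come from several.
6. Present total counts and areas alongside density. With complete retinas, the totals are valid measures of cell number.

The last step also helps with interpretation. If the mutant retinas turn out to be smaller, their intact margins point toward smaller eyes or shrinkage during processing. The same number of cells in less area would then give a higher density, and the totals would make that plain. The whole-mount comparison can go ahead as he designed it.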